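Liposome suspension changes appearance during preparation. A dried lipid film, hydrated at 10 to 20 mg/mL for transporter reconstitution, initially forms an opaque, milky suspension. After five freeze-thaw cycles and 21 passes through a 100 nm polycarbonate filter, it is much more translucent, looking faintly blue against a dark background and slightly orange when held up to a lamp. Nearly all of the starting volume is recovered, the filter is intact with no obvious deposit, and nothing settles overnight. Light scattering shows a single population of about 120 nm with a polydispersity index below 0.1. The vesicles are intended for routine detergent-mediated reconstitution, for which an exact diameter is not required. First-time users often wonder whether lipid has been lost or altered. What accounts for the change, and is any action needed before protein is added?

The change is the normal result of successful extrusion, and no corrective action is needed. Hydration produces large multilamellar vesicles that scatter all visible wavelengths strongly and look white. Freeze-thawing and extrusion redistribute the same lipid into small, mostly unilamellar vesicles, which scatter much less and favour short wavelengths. Scattered light therefore looks blue, while transmitted light looks orange.

The recovered volume, clean filter and absence of sediment give no reason to suspect significant loss, and 120 nm is typical for a 100 nm filter.

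Reconstitution can proceed using the nominal lipid concentration:

1. Dilute to about 4 to 5 mg/mL in the hydration buffer, avoiding an osmotic mismatch.
2. Add Triton X-100 or the chosen detergent stepwise to saturation or slightly beyond, following absorbance at 540 nm. With Triton, this is at or just past the turbidity maximum.
3. Add protein, typically at 1:50 to 1:100 protein to lipid by weight, and mix gently for 15 to 30 minutes.
4. Remove detergent with several additions of washed Bio-Beads, including one overnight at 4 °C, then collect by ultracentrifugation.

Spare vesicles keep for several days at 4 °C. Freezing fuses them and brings back the cloudiness, so thawed stocks should be extruded again.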